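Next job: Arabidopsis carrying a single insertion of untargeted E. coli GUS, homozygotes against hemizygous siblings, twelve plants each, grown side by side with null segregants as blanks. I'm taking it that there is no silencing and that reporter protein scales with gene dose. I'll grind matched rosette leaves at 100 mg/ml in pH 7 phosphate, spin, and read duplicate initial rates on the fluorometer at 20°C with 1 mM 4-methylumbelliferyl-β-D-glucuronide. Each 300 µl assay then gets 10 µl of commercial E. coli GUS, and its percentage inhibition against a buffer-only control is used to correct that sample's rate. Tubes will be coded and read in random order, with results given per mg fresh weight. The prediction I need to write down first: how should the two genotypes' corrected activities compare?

Let's put two copies on one side of the board and one on the other. Under your assumptions, homozygotes have twice the GUS per mg of leaf. Each measured rate is the uninhibited activity multiplied by the fraction that survives the extract's inhibitors, and we estimate that fraction from the extra rate produced by the spike.

Now suppose we get the wrong ratio although the blanks and spikes look fine. What couldn't they see? They never test whether plant-made GUS responds to inhibitors as the commercial enzyme does. If the plant modified it, we could be applying the wrong correction. The modification known to trouble GUS is N-glycosylation, but that requires entry into the endoplasmic reticulum. Our untargeted enzyme stays in the cytosol, so it should behave much like the bacterial product. Even if the correction were off by, say, 30%, both genotypes have the same protein in the same leaf background, and the error would cancel in the ratio.

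To move that ratio, we need something that differs with genotype. Could the extra enzyme in homozygotes, or the spike itself, soak up the inhibitor? That would require a very tight binder present at about the enzyme's own concentration. Leaf metabolites should greatly outnumber GUS molecules, so we expect the same fractional inhibition at either dose. We just need to subtract each sample's own rate from its spiked rate before comparing it with the buffer control.

So we write down that homozygotes should have about twice the corrected activity per mg fresh weight of hemizygotes, after subtracting the null background. Percentage inhibition should be similar in both groups, and the correction should raise both by about the same factor, leaving the ratio near 2:1.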